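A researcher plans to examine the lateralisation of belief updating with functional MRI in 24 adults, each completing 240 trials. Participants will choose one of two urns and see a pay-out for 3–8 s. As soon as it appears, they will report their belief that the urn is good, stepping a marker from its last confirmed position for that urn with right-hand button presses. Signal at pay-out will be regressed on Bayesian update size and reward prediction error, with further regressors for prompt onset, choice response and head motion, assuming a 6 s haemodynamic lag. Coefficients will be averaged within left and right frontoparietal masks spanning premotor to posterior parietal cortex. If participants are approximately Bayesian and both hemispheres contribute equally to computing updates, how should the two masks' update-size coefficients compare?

An update-size coefficient captures any activity that varies with update size and is not explained by the other regressors. Equal computation in the two hemispheres would therefore give similar coefficients only if nothing else that tracks update size is lateralised.

Could the report contribute such activity? If it required the same movement on every trial, preparing and making it would add to the average pay-out response without changing the slope. Here, however, the marker starts at the previously reported belief for that urn. The distance it must travel is the change in belief, so for approximately Bayesian participants, the number of button presses is roughly proportional to update size.

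All those presses use the right hand. Planning and executing them preferentially engages left premotor, motor, somatosensory and parietal cortex, within the territory the masks span. Longer sequences produce larger signals, so the left mask gains more activity that scales with update size than the right does.

The model does not remove this. Reporting begins as soon as the pay-out appears, and a haemodynamic response peaking about 6 s later blurs the two together. The prompt-onset and choice-response regressors do not encode the number of marker steps, and neither do head motion or reward prediction error. Having 24 participants and 240 trials each only makes the bias more precisely estimated.

Adding press count as a regressor would help little, because it is nearly collinear with update size. A better design would randomise the marker's starting position and then model the presses, or counterbalance the responding hand.

**The update-size coefficient should be larger in the left mask than in the right, because of right-hand reporting, even though both hemispheres contribute equally to computing the update.**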